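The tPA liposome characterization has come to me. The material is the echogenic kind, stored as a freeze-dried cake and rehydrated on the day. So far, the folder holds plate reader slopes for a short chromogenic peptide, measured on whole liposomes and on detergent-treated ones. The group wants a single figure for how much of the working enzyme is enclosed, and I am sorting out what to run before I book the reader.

A slope from intact liposomes of this kind can already include the enclosed tPA, because small peptides can reach it. Subtracting that slope from the lysed one might give zero for a batch that really is loaded. Proteins are kept out, so I should silence the outside enzyme with PAI-1 and measure what is left.

I will start at 3–5 µM tPA in 20 mM HEPES, 130 mM NaCl, pH 7.4, with a parallel set of free enzyme. I need four tubes at the same final volume. A gets buffer, B gets PAI-1, C gets Triton X-100, and D gets both. Triton goes in first, at 0.5% for five minutes. Active PAI-1 follows for another five, at a two- to fourfold molar excess over total tPA, all at room temperature.

Next I dilute 40-fold and onward in series, using buffer with 1 mg/mL BSA. Each well takes 100 µL of sample and 100 µL of 2 mM substrate. I want blank-corrected initial slopes at 405 nm that scale with concentration.

My figure is **100 × B/A**, with 100 × D/C quoted as background, probably a few percent. I must not discard B as incomplete inhibition. If free tPA is nearly silenced, B holds steady as I raise PAI-1, and D drops far below B, that leftover rate is the shielded pool. It still won't prove a location in the lumen.

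This approach rests on one formulation and substrate, and experience elsewhere is mixed, so I will also compare C with A after correcting for Triton's effect on free enzyme. A clearly higher C would suggest restricted substrate access, making B/A too small. I would then report 100 × [1 − (A − B)/C], using the corrected C.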